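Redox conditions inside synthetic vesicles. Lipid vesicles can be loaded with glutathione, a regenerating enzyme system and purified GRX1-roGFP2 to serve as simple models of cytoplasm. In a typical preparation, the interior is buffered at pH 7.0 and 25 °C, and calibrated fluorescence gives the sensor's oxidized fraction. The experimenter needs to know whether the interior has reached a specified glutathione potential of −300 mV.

Calculate E = E°′ + 12.85 ln[f/(1 − f)] in millivolts, where f is the oxidized fraction and E°′ belongs to the complete fusion protein. For GRX1-roGFP2, take about −290 mV, which puts the target near 31% oxidation. Free roGFP2's conventional −280 mV would demand 17% and reject good preparations. Although glutaredoxin acts catalytically, tethering it to the N-terminus can change the stability of the sensor's disulfide. This effect is not extensively documented, so verify it by titrating both proteins in the same DTT redox buffers, and remeasure whenever the linker or orientation changes.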